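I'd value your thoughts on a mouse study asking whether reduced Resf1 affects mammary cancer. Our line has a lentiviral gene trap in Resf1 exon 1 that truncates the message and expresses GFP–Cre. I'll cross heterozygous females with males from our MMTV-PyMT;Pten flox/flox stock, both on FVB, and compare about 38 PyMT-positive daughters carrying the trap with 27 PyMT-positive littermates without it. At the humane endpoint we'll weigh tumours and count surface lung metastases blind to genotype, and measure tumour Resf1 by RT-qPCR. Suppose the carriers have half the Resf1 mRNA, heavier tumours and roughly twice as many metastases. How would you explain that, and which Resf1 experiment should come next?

My first thought is that halving Resf1 releases a brake on tumour growth and spread, but I need to follow everything the daughters inherit. Their fathers are Pten flox/flox, so every daughter is Pten flox/+. The trap expresses GFP–Cre, so only carriers have a recombinase to act on that allele. Wherever the Resf1 promoter is active, they should lose one copy of Pten, while their littermates keep two working copies.

Is that likely to matter enough? Resf1 is expressed in these tumours, so Cre should be expressed in their lineage, and even modest or transient expression deletes permanently. If the promoter is active in the early embryo, deletion could extend through most of the mouse. Pten is dose-sensitive, and PyMT signals strongly through PI3K, which PTEN opposes. Losing one copy could readily account for heavier tumours and twice the metastases. The RT-qPCR shows that the trap works, but it can't separate these causes.

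I also wonder whether the extra metastases simply follow from larger tumours. That is plausible, and I'd adjust for tumour burden and age at endpoint, but doing so would leave the Pten difference untouched.

My leading explanation would therefore be Cre-mediated loss of one Pten allele in the carriers, with any Resf1 contribution unresolved. Before pursuing a Resf1 mechanism, I'd run PCR for the recombined Pten allele in tumours and normal tissue from both groups, supported by PTEN and phospho-AKT measurements. The next Resf1 experiment should be to cross the trap to FVB MMTV-PyMT males with wild-type Pten, or to use a Resf1 allele without Cre, which also removes any effect of Cre itself. If you haven't started breeding, I'd change the sires now. Only if the phenotype persists would I move on to Resf1 rescue and mechanism.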